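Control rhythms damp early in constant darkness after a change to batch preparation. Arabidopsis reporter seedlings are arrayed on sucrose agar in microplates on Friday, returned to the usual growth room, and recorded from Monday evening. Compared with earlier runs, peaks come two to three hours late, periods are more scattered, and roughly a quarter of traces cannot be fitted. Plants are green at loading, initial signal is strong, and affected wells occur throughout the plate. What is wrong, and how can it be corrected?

The likeliest cause is the three days that the seedlings now spend in microplate wells before recording. On sucrose agar, extra light and dark cycles in the wells can progressively damp rhythms in subsequent darkness, scatter periods and delay peaks by about an hour per cycle, which matches your traces. The mechanism is uncertain, and age may contribute as well as confinement, but the wait is the thing to remove. Failures across the whole plate argue against edge drying.

1. Restore a short, fixed interval for every group. Entrain seedlings in 12:12 cycles on ordinary dishes with breathable tape, array them late in Monday's light period, and start recording at that day's dusk. To keep the convenience of batching, pour the microplates on Friday and store them wrapped at 4 °C without plants.
2. Check seedling age. If the weekend added three days, sow later to match the earlier runs, typically 6 to 10 days old at loading. Keep sucrose at the previous level, usually 2 to 3%.
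3. Check weekend entrainment. A different shelf, stray light at night or a mismatch between lights-off and loading could shift the peaks. Put a light and temperature logger beside the plates, and express peak times relative to the last dusk.
4. Keep luciferin timing constant. If it now goes in on Friday, return to the previous timing, within a day of recording. The strong initial signal makes this a less likely cause.

One run should settle it. From a single sowing, array one set on Friday and another on Monday, give both luciferin at the same time, and record them together. Compare the percentage of failed fits, and count each failure as 1 when averaging relative amplitude error so that the weakest rhythms are included. Recovery in the Monday set implicates the wait. If both are poor, look at age, the growth room and the medium batch.

If Friday arraying is unavoidable, start recording that dusk if you can. Otherwise, include a third set held under a breathable cover and sealed with perforated film only at loading, and adopt that method only if it matches the Monday set. Failing that, give all groups the same wait and add seedlings to cover the failures. Keep the affected runs separate from earlier data, since even the traces that fit may be biased, and a treatment that seems to strengthen or advance rhythms may partly be preventing this deterioration.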